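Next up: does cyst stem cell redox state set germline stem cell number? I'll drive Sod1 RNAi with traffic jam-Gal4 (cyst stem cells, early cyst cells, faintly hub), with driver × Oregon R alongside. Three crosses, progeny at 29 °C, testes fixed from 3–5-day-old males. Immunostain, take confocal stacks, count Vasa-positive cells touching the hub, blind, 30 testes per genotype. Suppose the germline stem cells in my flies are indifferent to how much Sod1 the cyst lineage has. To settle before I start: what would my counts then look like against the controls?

Your count depends on how many germ cells hold a place against the hub, so the question is whether anything besides a response to cyst lineage Sod1 could move it.

One candidate is the faint driver activity in the hub. If knockdown there shrank the hub or weakened its signals, you could lose germline stem cells without the cyst lineage being responsible. That would take enough depletion to cost a couple of attachment sites, which is unlikely with weak expression. You can check hub size in the same stacks.

Another is genetic background, since the RNAi stock and Oregon R contribute different chromosomes. Stem cell number does vary between strains, but both sets of progeny are hybrids sharing the driver parent, which masks most recessive differences. I would roughly expect an offset of a cell or less. With 30 testes that could occasionally reach significance, so a small difference would warrant an RNAi × Oregon R control, but it is unlikely to resemble a substantial loss or gain. Both groups share the same temperature and age, so neither should separate them.

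You might also wonder whether extra cyst cells could crowd germ cells off the hub. They could, but that would be a real, indirect dependence on somatic Sod1, which your supposition excludes. Extra somatic cells wouldn't enter the count themselves, because they lack Vasa.

If the germline stem cells are indifferent, your counts should look like the controls: roughly seven to ten per testis in both, with heavily overlapping distributions and no sizeable shift across the three crosses. Assuming a standard deviation of about 1.5 to 2 cells, the means should usually fall within one cell of each other. A failed knockdown would look the same, so confirm Sod1 depletion before reading a flat result as indifference.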